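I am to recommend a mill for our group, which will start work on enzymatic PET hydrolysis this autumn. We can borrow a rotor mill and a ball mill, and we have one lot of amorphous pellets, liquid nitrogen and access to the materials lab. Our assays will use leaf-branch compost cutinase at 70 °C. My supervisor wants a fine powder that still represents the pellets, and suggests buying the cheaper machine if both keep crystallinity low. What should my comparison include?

Above all, I must compare each powder's mobile and rigid amorphous fractions with those of the pellets. Crystallinity could make both machines look harmless, since pellets milled without pre-freezing remain noncrystalline yet gain rigid material, probably through frictional heat. Adding water would be no protection, as prolonged wet homogenization shifts amorphous film from mobile to rigid too.

I will reserve some pellets, then pre-freeze a portion in liquid nitrogen for each mill, because that will be our routine preparation. The pellets and every powder will go into a differential scanning calorimeter calibrated for heat capacity. I want the first heating only, since melting would wipe out what the mill did.

From each trace I need the heat-capacity step at the glass transition (ΔCp), the melting enthalpy (ΔHm) and the cold-crystallization enthalpy (ΔHcc), all per gram. Crystallinity is (ΔHm − |ΔHcc|)/(140 J/g). The mobile fraction is ΔCp/(0.405 J/(g·K)), because nothing else contributes to the step. Subtracting both from 1 leaves the rigid fraction. A step that shrinks while crystallinity holds tells me that mobile material has turned rigid, and I will look for that even in the pre-frozen powders.

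No calorimetric cutoff is established as predicting hydrolysis, so I also need digestion data. With Cut190*SS over three days at 63 °C, powder milled without pre-freezing degrades about as much as unground film and about half as much as pre-frozen powder from other mills. That gap is not established for our enzyme and temperature. To see whether it matters here, I will also run our pellet lot through each mill without pre-freezing, hydrolyze equal masses side by side, and compare product release within each pair before it plateaus.

I will recommend a mill that handles pre-frozen pellets, choose between them on product release and price, and attach the three fractions as the description of our substrate.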